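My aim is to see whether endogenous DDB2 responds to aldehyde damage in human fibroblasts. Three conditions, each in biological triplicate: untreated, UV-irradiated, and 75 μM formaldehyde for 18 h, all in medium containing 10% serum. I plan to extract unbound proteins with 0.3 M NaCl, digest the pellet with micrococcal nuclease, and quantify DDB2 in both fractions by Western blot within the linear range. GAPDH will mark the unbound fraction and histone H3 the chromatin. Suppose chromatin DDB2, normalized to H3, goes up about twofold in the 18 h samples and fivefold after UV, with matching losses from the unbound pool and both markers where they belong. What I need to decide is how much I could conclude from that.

The obvious reading is that formaldehyde moves endogenous DDB2 from the soluble pool onto chromatin. The matching loss from the unbound fraction indicates redistribution of existing protein, the markers show that the fractionation worked, and UV shows that the assay detects real damage binding.

What could undo this is formaldehyde acting as a fixative and tethering DDB2 to chromatin whether or not there is damage to recognize. That would require enough random crosslinking to visibly deplete the soluble pool. Chromatin fixation typically uses 1% formaldehyde, about 330 mM, for ten minutes, and even that captures briefly bound proteins inefficiently. My 75 μM is over 4,000 times lower. Allowing for the full 18 h, concentration multiplied by time is still roughly 40 times lower, and that overstates the exposure considerably, because serum and medium components bind some formaldehyde, cells clear it through glutathione and ADH5, and crosslinks reverse or are repaired during the incubation. I would expect scattered DNA adducts and crosslinks, which are the damage I want to induce, but far too few to capture a sizeable share of one protein by chance. General fixation would also tend to retain GAPDH in the pellet, and it stays soluble.

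The obvious reading therefore holds. Provided the three replicates agree, I can conclude that 18 h of 75 μM formaldehyde roughly doubles the salt-resistant chromatin association of endogenous DDB2, consistent with its recruitment to aldehyde-damaged DNA. The fivefold UV response is my positive control, and the two values don't rank lesion affinity, since the damage loads and timing differ. Fractionation also doesn't identify which lesion is bound. I'll run the experiment as planned and report that result as a DDB2 response to formaldehyde, showing both fractions and the individual replicates.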